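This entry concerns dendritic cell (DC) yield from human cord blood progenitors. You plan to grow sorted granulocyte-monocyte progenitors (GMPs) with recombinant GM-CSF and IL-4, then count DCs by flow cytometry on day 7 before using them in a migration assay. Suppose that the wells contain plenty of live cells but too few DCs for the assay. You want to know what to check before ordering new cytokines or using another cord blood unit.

One possible cause is an early harvest. With C57BL/6-background mouse marrow cells in GM-CSF-conditioned medium, DCs from monocyte-dendritic cell progenitors peak within a week, but those from GMPs peak after the second week. There, a day 7 count makes a productive GMP culture look poor, and a couple of extra days still falls short. This timing isn't established for human cells, purified GM-CSF or added IL-4, so test it in your own system.

1. Seed replicate wells from one GMP sort.
2. Harvest some on day 7 and record the absolute number of live GMP-derived DCs per well.
3. Keep feeding the others, replacing half the medium with fresh cytokine-containing medium every three to four days.
4. Count them on day 21 with the same gates.

Will waiting definitely raise the yield? Three weeks is dependable for GMPs in that mouse system, but for cord blood it is only worth a try, and your two counts will decide. If the late count is clearly higher, day 7 is too early and you should move the harvest later. If it is not, keep your usual day and continue troubleshooting.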